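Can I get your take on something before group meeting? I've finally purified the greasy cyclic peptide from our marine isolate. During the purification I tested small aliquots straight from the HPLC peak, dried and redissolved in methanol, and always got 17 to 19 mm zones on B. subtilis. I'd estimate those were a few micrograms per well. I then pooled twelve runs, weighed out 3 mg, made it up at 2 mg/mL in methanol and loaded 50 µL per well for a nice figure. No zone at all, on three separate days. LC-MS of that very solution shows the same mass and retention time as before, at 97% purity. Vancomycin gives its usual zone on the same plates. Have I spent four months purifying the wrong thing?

Probably not. My best bet is that you loaded too much. You went from a few micrograms to 100 µg, and a greasy peptide's zone can peak at a low dose and vanish at a high one. The cause is uncertain. Aggregation is one possibility, so look for haze or residue in the wells, but a solubility limit alone would only make the zone level off. Test the dose explanation before presenting it as fact.

Make twofold dilutions of that very solution in methanol, from 2 mg/mL down to about 0.002 mg/mL, and load 50 µL each. That spans 100 µg to roughly 0.1 µg. On the same plates, include methanol alone, vancomycin and, if possible, a fresh HPLC aliquot prepared the old way. Leave room for the largest zones at middle doses. If zones return on dilution while the top dose stays blank, you have your answer overnight, and you can make the figure at the best dose. Plot every dose beside it, including blanks, and report the lowest active, best and highest active doses without fitting a saturating curve. Comparing LC peak areas will tell you what the original aliquots really contained.

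If only the fresh aliquot works, the next suspect is a potent minor compound that co-eluted and was lost or degraded during pooling and drying. A purity of 97% cannot exclude that. Compare the fresh and pooled LC-MS traces for missing minor ions, then collect narrow slices across the peak on a different column chemistry and see whether activity tracks your peptide.

Residual mobile phase acid in briefly dried aliquots is less likely, but it is easily checked by collecting the same volume from a blank gradient and treating it identically.

If diffusion remains erratic, switch to broth microdilution from a fresh DMSO stock, covering 64 to 0.06 µg/mL in polypropylene plates with 1% final DMSO. Fresh DMSO may also break up aggregates that survive dilution in methanol. Read every concentration, since inhibition that persists at the top would suggest a delivery problem in agar.

At group meeting, I would say that activity repeatedly tracked this peak, the isolated material matches by LC-MS, and the negative result came at a far higher loading, which you are now checking with a dilution series.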